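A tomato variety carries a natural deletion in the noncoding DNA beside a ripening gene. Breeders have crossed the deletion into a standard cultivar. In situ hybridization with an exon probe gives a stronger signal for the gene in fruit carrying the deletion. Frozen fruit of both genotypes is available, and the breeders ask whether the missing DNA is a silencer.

**1. Does stronger staining establish promoter activation?**

No. Deletions can remove terminators on both strands, letting transcripts from surviving, unannotated promoters enter the gene and bind the probe. Even genes pointing away from the deletion are exposed.

**2. What should the breeders examine?**

They should plot stranded fruit RNA-seq through both flanking genes in both genotypes, seeking faint transcripts that normally end within the missing segment but now reach the gene.

**3. What would finding one mean?**

The change is an allele effect, and the silencer remains unproven. Restoring a terminator would test causation.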